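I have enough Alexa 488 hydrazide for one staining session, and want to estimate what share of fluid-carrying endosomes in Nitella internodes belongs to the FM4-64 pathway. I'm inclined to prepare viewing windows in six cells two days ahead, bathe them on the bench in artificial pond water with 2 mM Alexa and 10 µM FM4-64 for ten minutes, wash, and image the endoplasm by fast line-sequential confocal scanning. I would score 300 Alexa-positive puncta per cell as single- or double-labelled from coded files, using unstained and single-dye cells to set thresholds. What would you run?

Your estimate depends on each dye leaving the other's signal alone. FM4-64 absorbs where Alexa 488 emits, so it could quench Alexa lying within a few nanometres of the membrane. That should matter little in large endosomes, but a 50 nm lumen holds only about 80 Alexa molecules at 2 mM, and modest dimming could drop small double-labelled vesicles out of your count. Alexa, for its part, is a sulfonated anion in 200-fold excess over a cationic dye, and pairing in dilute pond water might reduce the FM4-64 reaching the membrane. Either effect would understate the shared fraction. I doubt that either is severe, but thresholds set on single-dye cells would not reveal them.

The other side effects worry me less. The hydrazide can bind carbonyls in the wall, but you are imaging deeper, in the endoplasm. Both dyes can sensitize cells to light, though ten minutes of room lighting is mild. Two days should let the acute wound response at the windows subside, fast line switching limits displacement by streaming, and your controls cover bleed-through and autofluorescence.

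Sharing a bath still does not mean that both dyes are at the membrane whenever a vesicle forms. What lies in between? The wall is charged and may pass these unlike molecules at different rates, so early vesicles could carry one label even with a single pathway.

Only experiments can reveal how much this matters, and the evidence so far is limited. Brief warm staining tends to leave a large minority of Alexa puncta single-labelled, whereas loading in the cold, with uptake stopped, leaves few. Wall retention is the suggested cause, and comparing the two loadings would expose the effect.

I would chill four cells, load both dyes at your concentrations for 45 minutes on ice, wash cold and chase for 40 minutes at room temperature. Give the other two your warm pulse and the same chase. Load the single-dye controls cold too, comparing their brightness to check for quenching or pairing. Report the cold-loaded share, treating extra mismatch after warm loading as a probable staining effect.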